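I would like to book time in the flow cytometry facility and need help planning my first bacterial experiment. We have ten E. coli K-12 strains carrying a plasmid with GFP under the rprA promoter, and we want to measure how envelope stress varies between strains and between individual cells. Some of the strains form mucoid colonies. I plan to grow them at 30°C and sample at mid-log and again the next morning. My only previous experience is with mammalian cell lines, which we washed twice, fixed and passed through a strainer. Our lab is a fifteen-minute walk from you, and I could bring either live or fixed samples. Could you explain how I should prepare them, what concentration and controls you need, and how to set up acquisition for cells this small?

Please bring live cells, since fixation can dim GFP and isn't needed for a short walk. Book about two hours for an assisted pilot with your controls and one mucoid strain, then two slots for the full experiment.

- Sample at OD600 0.3 to 0.5 and at a fixed time next morning, using three independent cultures per strain.
- Dilute straight into 0.22 µm filtered PBS to about a million cells per mL, roughly 1:300 at mid-log and 1:3,000 overnight. Bring 1 mL, cold and dark, and run within an hour.
- Skip the washes for every strain, because cells with anchored capsule can pellet poorly and you could selectively lose them. Such strains may look barely mucoid yet be among your brightest. Vortex and check for clumps by microscopy, as strainers pass small aggregates.
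- Bring buffer alone, a promoterless-vector strain, your parent with the reporter, and a known Rcs-active positive. An rcsB deletion is a useful baseline.

Use logarithmic scatter and fluorescence, with 488 nm excitation and roughly 530/30 detection. Trigger on side scatter, set against the buffer, because a GFP trigger loses dim cells. Collect 50,000 cells at low flow, keeping settings identical throughout. A twofold dilution should halve the event rate without changing brightness.

Compare medians and spread within similar scatter gates, since larger cells look brighter. If timing forces fixation, use 2% formaldehyde for 20 minutes and validate against live samples.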